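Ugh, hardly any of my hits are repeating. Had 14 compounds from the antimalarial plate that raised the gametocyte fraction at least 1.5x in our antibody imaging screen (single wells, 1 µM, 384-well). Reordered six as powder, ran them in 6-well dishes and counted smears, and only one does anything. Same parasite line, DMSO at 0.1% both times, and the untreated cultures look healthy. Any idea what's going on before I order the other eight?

Most likely, many of the 14 were chance highs. With single wells and a 1.5x cutoff, noise can supply much of a hit list, and one confirmation in six isn't unusual. But you also changed the readout, format and compound source, so I wouldn't write off the five or order the other eight yet.

Start with the screen data. See how often DMSO wells reach 1.5x, whether hits cluster along edges or rows, and whether the images show real parasites or fluorescent specks. Then check absolute counts. A compound that kills a third of the asexuals and spares gametocytes raises the fraction nearly 1.5x without inducing anything, which is a close second suspect on an antimalarial plate.

The assays may also disagree for real reasons. An early marker such as Pfs16 picks up cells that are hard to recognise by Giemsa or die before stage II. If you treated rings and stained before reinvasion, artemisinin-type hits may also have raised Pfs16 without sexual development, so trust those only if later smears agree. Smears can also simply miss 1.5x unless you count at least 100, preferably 200, gametocytes per condition. Less likely, the library stock differs from the powder in strength or purity.

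One plate should separate these. Cherry-pick all 14 from the library and run them beside the six powders in the original assay, with four scattered replicates at 0.1, 0.3, 1 and 3 µM. Fill the remaining wells with DMSO controls and a known inducer, such as choline-depleted medium. The range matters because induction can occupy a narrow window just below killing. If both sources fail, it was noise. If only the library stock works, suspect that material. If both raise absolute gametocyte numbers, repeat the 6-well experiment with matched haematocrit, stage and exposure, scoring the same cultures by antibody and smear.

Buy only those that repeat. If you can't get library stock, choose those whose original gametocyte counts rose clearly above the DMSO spread. Meanwhile, your one survivor has passed two different assays and deserves a full dose response with growth measured alongside.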